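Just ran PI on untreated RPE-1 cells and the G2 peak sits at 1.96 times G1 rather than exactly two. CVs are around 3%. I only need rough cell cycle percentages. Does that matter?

No, that doesn't matter. A G2/G1 ratio of 1.96 is normal for PI, where about 1.95 to 2.05 is typical because of small differences in dye binding and detector linearity. CVs around 3% are also good.

Gate singlets as usual and take your percentages. If you use a fitting model, let the G2 position float or set the ratio to 1.96 rather than fixing it at two.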